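A hurried reader of a photolabelling experiment dismisses any site that stays labelled when excess drug is added. The drug ought to displace its light-activated analogue from a real pocket. Yet with weak, greasy drugs, real pockets can fail this test, possibly because the analogue binds more tightly. Such sites need structural or functional evidence before being judged.

More generally, a criterion modelled on the clearest examples removes unusual true ones along with the artefacts. Consider a case from cell sorting.

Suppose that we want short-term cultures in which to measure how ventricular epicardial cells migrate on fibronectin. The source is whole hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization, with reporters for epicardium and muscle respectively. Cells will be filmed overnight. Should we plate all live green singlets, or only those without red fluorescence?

Absence of red, like displacement by drug, is a test of authenticity that some authentic cases fail. In these hearts, a subset of ventricular epicardial cells carries weak mCherry signal, of unknown origin. The narrower gate removes them and probably raises the share of outflow tract cells, whose movements would then be credited to the ventricle. General epicardial markers would give no warning, because both regions express them.

The wider gate is the better choice, but a discarded cell, unlike a doubtful binding site, cannot be reconsidered later, so gather the evidence before sorting. Image intact hearts at the same stage, and use single confocal sections to locate the double positives. If they lie in the epicardium, plate them with the other green cells. Test an aliquot for depletion of sarcomeric transcripts relative to cardiomyocytes, since true doublets remain possible. Because the wider gate still admits outflow tract cells, cut that region away before dissociation.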